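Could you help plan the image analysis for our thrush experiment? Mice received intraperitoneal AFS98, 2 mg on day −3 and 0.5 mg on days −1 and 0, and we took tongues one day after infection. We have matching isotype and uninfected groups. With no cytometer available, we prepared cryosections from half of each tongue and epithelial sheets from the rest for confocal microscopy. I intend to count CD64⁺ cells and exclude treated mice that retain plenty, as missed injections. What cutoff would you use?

Drop that exclusion rule, because it would discard successfully treated mice. Unlike macrophages in many organs, the infected tongue's Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells remain about as numerous as in controls after this regimen. What disappears is the Langerin⁺ dendritic cell population. That population also stains strongly for CD64, so CD64 cannot tell you which cell you are seeing.

1. Stain the sheets for Langerin and MHCII. Count double-positive cell bodies per square millimeter in blinded, systematically placed z-stacks.
2. Compare treated infected mice with infected isotype mice, since infection itself lowers Langerin⁺ numbers. A large additional loss shows that the antibody worked.
3. In sections, count Langerin⁻ CD11c⁺MHCII⁺ cells per tissue area, expecting little change. Stain adjacent sections for Ly6C and CCR2 to assess monocyte recruitment, which continues and could disguise resident losses.
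4. Compare your two uninfected groups to measure resident depletion directly.

The expected pattern has little replication and does not rule out partial macrophage loss. Report both densities for every mouse, and let your own controls set the reference range.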